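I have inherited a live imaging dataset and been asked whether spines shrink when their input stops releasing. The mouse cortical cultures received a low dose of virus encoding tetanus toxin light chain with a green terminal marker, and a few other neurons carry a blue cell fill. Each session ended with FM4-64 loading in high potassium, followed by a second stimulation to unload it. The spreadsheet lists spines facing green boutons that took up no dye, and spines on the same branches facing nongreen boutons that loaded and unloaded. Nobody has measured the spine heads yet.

My first question is what tells me that the comparison boutons work. If it were only their lack of green signal, I would be worried. A trace of toxin can destroy VAMP2 while its reporter stays invisible, and the resulting silent controls pull any difference toward zero. I would then want green boutons in sister cultures infected with the marker alone.

Here, though, every comparison bouton took up FM dye and released it on stimulation. That is direct evidence of vesicle recycling at each control site. A bouton silenced by unseen toxin would never have entered that column. The ordinary comparison within branches is sound, and I will use it.

First, I will have the spine identities coded and work in the blue channel, so that I cannot see which input a spine receives.

Second, I will estimate head volume from the integrated fill fluorescence after subtracting background. Dividing by the brightness of a thick stretch of the parent dendrite will correct for how much fill each cell makes. I will reject saturated heads and those I cannot separate from the shaft before I break the code.

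Third, I will take logarithms of the volumes, which tend to be skewed. For every branch I will calculate the mean for silenced inputs minus the mean for recycling inputs.

Fourth, I will average those differences by cell, then by coverslip, then by culture preparation. The confidence interval will come from the variation among preparations. Exponentiating the estimate and its limits will give me a volume ratio, where values below one mean smaller spines at silenced inputs.

Finally, I will plot each preparation and state the dye criterion in the methods. If the ratio sits tightly around one, I will report little or no size difference under these conditions.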